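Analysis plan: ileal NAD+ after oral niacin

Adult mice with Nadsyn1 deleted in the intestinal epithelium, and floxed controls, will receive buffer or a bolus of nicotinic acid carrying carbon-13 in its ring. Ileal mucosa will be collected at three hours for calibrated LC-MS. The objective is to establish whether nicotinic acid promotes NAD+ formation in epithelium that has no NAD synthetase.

The customary endpoint, carbon-13 enrichment of NAD+, overlooks synthesis in which BST1 substitutes endogenous nicotinamide for the labeled base of nicotinic acid riboside.

Our primary endpoint will therefore be Δtotal = mean(bolus) − mean(buffer), using summed NAD+ isotopologues in nmol/g within each genotype. We will estimate ΔM+0 likewise, giving confidence intervals for both. Pool expansion will count as a response regardless of enrichment.

We will provisionally infer exchange if ΔM+0 accounts for the expansion and both labeled nicotinic acid riboside and unlabeled nicotinamide riboside accumulate. Failing that, the mechanism will remain unassigned.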